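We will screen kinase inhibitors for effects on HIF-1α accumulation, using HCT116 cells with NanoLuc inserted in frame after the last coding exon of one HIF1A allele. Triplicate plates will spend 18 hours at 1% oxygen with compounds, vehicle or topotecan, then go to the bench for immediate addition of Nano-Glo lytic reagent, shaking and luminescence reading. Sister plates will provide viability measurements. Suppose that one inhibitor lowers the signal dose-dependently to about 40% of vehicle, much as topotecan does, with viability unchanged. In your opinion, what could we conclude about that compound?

NanoLuc needs oxygen to oxidise furimazine, so hypoxia could in principle limit light output. Here, however, the reaction takes place after lysis, in air-equilibrated reagent shaken on the bench. NanoLuc needs neither ATP nor oxygen-dependent maturation, and treated and vehicle wells are read under the same conditions. Oxygen supply therefore cannot plausibly explain a dose-dependent 60% loss.

Reoxygenation raises the opposite concern, because HIF-1α is degraded with a half-life of roughly five to ten minutes once oxygen returns. Immediate lysis keeps that interval short, and the medium takes time to re-equilibrate. Any modest loss should also affect vehicle wells on the same plate. Producing a reading of 40% would require more than a half-life of extra delay that happened to follow dose, which is unlikely with prompt addition across the plate.

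The compound could also inhibit NanoLuc directly, as some kinase-inhibitor scaffolds do. It would have to block about 60% of activity after dilution into reagent containing abundant substrate. That is possible for an individual hit, but less likely than a cellular effect, since HIF-1α is short-lived and its synthesis depends strongly on kinase signalling, including PI3K–mTOR. Adding the compound to lysate from hypoxic vehicle-treated cells just before reading would settle the point cheaply.

The likeliest reading is that the compound reduces hypoxic HIF-1α accumulation, to roughly 40% of vehicle as reported by the endogenously tagged allele, and unchanged viability argues against cell loss as the cause. It is a credible hit, to be confirmed with the lysate check and an immunoblot. The result does not establish that it shares topotecan's mechanism, acts through its nominal kinase target or affects HIF-1α selectively, since reduced transcription, reduced translation and faster degradation could all give the same signal.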